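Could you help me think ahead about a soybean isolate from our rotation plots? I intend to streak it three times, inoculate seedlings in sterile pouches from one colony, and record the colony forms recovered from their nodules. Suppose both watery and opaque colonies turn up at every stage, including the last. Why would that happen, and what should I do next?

Two distinct bacteria can travel together through both streaking and soybean nodules, so suspect a mixture before claiming one strain with two forms. They may be tightly attached or merely carried along in slime and nodules.

Vortex one colony at maximum speed for five minutes in buffered sodium deoxycholate, dilute enough that both types survive. This has worked where streaking failed, though the detergent's own contribution is untested. Plate dilutions, wait at least a week, then replate and fingerprint each type. If they breed true and clearly differ genetically, handle them as two organisms.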